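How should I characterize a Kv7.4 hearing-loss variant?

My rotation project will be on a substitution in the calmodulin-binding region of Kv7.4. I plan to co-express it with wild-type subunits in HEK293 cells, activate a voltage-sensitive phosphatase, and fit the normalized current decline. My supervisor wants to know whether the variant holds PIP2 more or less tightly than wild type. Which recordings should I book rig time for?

Record absolute current with and without co-expressed PIP5K, as well as running your phosphatase protocol. PIP5K synthesizes PIP2, so it tests whether the resting supply is limiting your channel. Normalized decay curves discard the amplitudes you need for that.

The reason for the extra work comes from Kv7.2. In CHO cells, channels containing A337T or A337G alongside wild-type subunits lose current several times more slowly on depletion, which looks like a firmer grip on the lipid. However, their resting current is small despite normal surface protein, and PIP5K brings it level with wild type. They actually need more PIP2. Whether Kv7.4 ever does this is an open question, but you can check your variant as follows.

1. Prepare four groups: wild type and your variant mixture, each with and without PIP5K. Measure pA/pF at +40 mV. Include wild-type Kv7.2/Kv7.3 with and without the enzyme as a positive control, since its current should rise.
2. In cells expressing the phosphatase, step to +100 mV for 10 seconds, then hold at −20 mV for 30 seconds. The Kv7.2/Kv7.3 control should drop within seconds and recover sigmoidally. Quantify the fall and the return independently.
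3. Set the amplitudes beside the kinetics and see whether they agree.
4. If your supervisor needs an apparent affinity, test it with graded concentrations of a PIP2 analogue on inside-out patches. PIP5K rescue can't supply that number, and patches also sidestep any change in channel count during long enzyme expression.

Should your variant decay slowly, let the amplitudes decide what you write. With normal resting current and little gain, tighter binding remains a reasonable reading. With low current and poor rescue, investigate trafficking and conduction, because even pore mutants can improve somewhat when mixed with wild type. With low current that catches up, write that it needs more PIP2 and responds more slowly to depletion, and make no claim about binding strength.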